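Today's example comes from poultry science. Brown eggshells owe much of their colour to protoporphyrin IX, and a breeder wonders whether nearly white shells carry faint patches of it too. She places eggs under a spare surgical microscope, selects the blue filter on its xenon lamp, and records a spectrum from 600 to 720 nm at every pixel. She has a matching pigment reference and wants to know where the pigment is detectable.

You might force the background downward, since autofluorescence falls here. However, lamp light leaks through that filter, reflects off the shell, and can make the background rise. A falling baseline would then probably underestimate faint pigment, although you should check by adding known signals to blank spectra. So fit nonnegative pigment and photoproduct spectra plus b₀ + b₁(λ − 660)/60, and let b₁ take either sign. From each pixel's fit, calculate the 99.99% confidence half-width h of the pigment amplitude a. Call pigment detected only where a exceeds h.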